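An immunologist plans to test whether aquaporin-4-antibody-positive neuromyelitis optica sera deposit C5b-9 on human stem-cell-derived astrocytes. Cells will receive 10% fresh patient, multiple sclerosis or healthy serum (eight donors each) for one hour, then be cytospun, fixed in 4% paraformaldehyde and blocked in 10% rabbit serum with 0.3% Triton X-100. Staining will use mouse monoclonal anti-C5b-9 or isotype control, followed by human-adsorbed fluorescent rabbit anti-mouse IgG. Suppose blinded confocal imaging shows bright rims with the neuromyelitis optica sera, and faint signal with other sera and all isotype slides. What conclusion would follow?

Consider what an astrocyte meets during that hour. Within minutes, patient IgG can bind aquaporin-4 clustered on its surface. Fresh serum supplies complement, so C1q can engage the clustered antibody and drive C5b-9 assembly over the following tens of minutes. The cell resists through CD59 and by shedding or internalising complexes, and heavily attacked cells may rupture or be lost in the cytospin. Could it have left the relevant state before fixation? These processes mostly remove signal, so they would make you underestimate deposition. Already dead cells can attract complement, but handling damage should affect all serum groups alike and would not explain bright rims in only one.

The cell then reaches the staining steps coated with human IgG, which the secondary antibody might recognise, or to which mouse IgG might stick. That would mimic the disease specificity you are looking for. However, the isotype slides exposed to the same patient sera carry the same coating and receive the same secondary, and they are faint. Together with human adsorption and rabbit serum blocking, this leaves nonspecific binding far too small to account for the rims. Triton gives access to the interior, but complement was applied to living cells and the signal is peripheral.

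Finally, each cell receives antibody and complement from the same donor, so differences in complement activity could affect brightness. Healthy and multiple sclerosis sera should have ample complement, though, and ordinary variation is unlikely to separate groups of eight so sharply.

You could conclude that these neuromyelitis optica sera activate complement through the terminal pathway and deposit C5b-9 on the astrocytes, well above the control sera. Aquaporin-4 antibody is the likeliest trigger. Proving that specificity would take antibody depletion or aquaporin-4-deficient cells, and showing lysis would take a viability measurement, but the deposition finding stands without either.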